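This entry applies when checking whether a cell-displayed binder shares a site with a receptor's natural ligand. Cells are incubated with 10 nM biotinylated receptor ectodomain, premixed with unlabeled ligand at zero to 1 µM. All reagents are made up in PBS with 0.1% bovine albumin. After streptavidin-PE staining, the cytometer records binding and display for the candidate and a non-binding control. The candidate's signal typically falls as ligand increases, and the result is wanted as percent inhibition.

A percentage taken hastily from raw fluorescence understates inhibition, because it counts background as binding. The ordinary corrections deal with this.

1. Check the buffer, since it determines the baseline. Raising albumin to hundreds of micromolar can brighten target binders while negatives stay flat, and such a series needs an unrelated binder of the same target throughout. Here albumin is about 15 µM and identical in every tube. The ligand-free sample is therefore a sound baseline, and no extra reference is needed.

2. Inspect the non-binder across the series, because a rise would suggest nonspecific staining.

3. Subtract its fluorescence from the candidate's and divide by display level to obtain S. This removes background and differences in expression.

4. Calculate inhibition as 100 × [1 − S(with ligand)/S(without ligand)], and plot every concentration to see whether the decline is dose dependent.

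5. Report a reproducible decline as competition with the ligand. Describe it as consistent with overlapping sites, because steric hindrance or a conformational change can produce the same curve.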